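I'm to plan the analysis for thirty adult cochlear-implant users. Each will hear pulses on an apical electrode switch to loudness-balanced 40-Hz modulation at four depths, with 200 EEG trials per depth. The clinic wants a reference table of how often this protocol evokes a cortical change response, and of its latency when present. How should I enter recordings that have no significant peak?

I'll be scoring absences of a downstream response, which makes me pause. When such a response stands in for an earlier process, the process can run without producing it, and gets undercounted. That would spoil an estimate of modulation thresholds: below full depth, implant users usually lose the change response even while they still encode the modulation, so a growth-curve fit comes out too high or fails.

But that error needs a gap between what I record and what I want to know, and here there's none. The table describes the change response itself. A clean recording without one is a correct entry, whatever else the auditory pathway was doing.

I'll therefore score as usual, with one detection criterion fixed beforehand. Recordings without a peak count as absent and stay in the denominator. For each depth I'll give the proportion present with a binomial confidence interval, and summarise latency among responders only.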